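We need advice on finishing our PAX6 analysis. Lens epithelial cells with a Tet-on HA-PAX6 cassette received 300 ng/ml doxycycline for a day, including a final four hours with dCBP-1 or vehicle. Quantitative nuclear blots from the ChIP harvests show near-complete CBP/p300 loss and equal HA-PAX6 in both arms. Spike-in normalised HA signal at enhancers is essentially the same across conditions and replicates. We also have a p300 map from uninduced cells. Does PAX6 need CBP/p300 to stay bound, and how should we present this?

Most people would compare the normalised signal directly between the two arms, and that is the right analysis here. It becomes misleading when a degrader pushes up expression of the induced protein, allowing additional molecules to make up for weaker binding. Your nuclear blots show equal HA-PAX6 in the very harvests used for ChIP, so there is no reason to alter the doxycycline or repeat the experiment.

Build one common set of peaks, count reads in it for each replicate, and estimate treated-to-vehicle fold changes using your spike-in factors. Use the uninduced p300 map to divide the sites into rich and poor groups. Plot each group with confidence intervals, so readers can see how large a loss the data exclude. Base the comparison on signal, since the number of called peaks can mislead. Put the blots beside the plot.

Provided the p300-rich group holds steady too, write that CBP/p300 is largely dispensable for maintaining PAX6 occupancy over four hours. Keep the claim to maintenance, because PAX6 had time to bind before the degrader arrived.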